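Two probes on opposite sides of the cleft in maltose-binding protein should approach each other when maltose is added. In protein purified from mammalian cells, they may not move, probably because a host molecule already holds the cleft shut. The supposed empty state is then misassigned.

Wheat lacking a zinc storage transporter also lacks an easy baseline. Plain compost supplies enough zinc to poison its flowers, so plants set no grain with or without a supplement. Each control has received something that the experimenter never gave it.

**Worked case**

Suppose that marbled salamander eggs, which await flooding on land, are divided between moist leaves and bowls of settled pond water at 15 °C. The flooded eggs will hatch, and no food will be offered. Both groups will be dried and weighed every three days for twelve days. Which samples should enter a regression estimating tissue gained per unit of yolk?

The regression assumes that an input is absent because nobody supplies it. When it arrives by another route, its effects are assigned to whatever was measured. Pond water stands where the compost did, and small prey could replace the hidden ligand. Only hatchlings could eat, so their slope may be too steep.

This needs checking in salamanders, but unfed frog larvae in clean-looking water can have full guts and feces within two days, while siblings ashore remain laden with yolk. Add daily samples from the outset. Before drying, examine both groups from below, opening opaque bellies, and score yolk, foreign matter and feces separately. Fit only ages before ingestion, excluding gut contents from the weights. Report later differences as growth to which both yolk and feeding may have contributed.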